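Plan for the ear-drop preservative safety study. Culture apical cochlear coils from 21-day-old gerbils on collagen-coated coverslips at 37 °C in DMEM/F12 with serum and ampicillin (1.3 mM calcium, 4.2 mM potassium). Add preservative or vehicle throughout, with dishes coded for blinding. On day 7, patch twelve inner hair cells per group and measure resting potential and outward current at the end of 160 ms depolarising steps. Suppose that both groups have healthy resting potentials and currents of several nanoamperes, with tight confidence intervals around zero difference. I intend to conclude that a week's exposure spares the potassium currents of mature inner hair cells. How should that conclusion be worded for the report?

At 21 days, gerbil inner hair cells have largely acquired their mature currents: the fast BK current, a slower delayed rectifier, and a small KCNQ current active near rest. The starting age is therefore reasonable. The calcium and potassium concentrations are close to those of perilymph, ampicillin avoids aminoglycoside toxicity, and coded dishes deal with observer bias. Tight intervals also answer the objection that twelve cells are too few, provided they come from several animals.

What matters more is which current the measurement sees. BK activates within about a millisecond, whereas the delayed rectifier develops over tens of milliseconds. By 160 ms both contribute, and the delayed rectifier alone can supply several nanoamperes. Immature cells also produce currents of that order and can have healthy resting potentials. Neither observation therefore shows that these cells remain mature, and a KCNQ current of a few hundred picoamperes could vanish almost unnoticed in the total.

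Seven days is long enough for substantial channel turnover, and the explant spends that time without its normal innervation, sound-driven activity or endocochlear potential. Mature hair cells are difficult to maintain, and survivors could lose BK and drift towards an immature pattern in both groups. If the vehicle cells had already lost that current, the preservative could not reduce it, and the groups would agree precisely even if the compound harmed it in an intact ear. Blinding and narrow intervals cannot detect a loss common to both groups. The comparison remains valid, but only for the late current these cultured cells retain.

Write: "Seven days of preservative exposure produced no detectable change, relative to vehicle, in resting potential or outward current at 160 ms in apical inner hair cells cultured from 21-day-old gerbils. Retention of mature potassium currents, particularly fast BK current, was not established." Give the confidence intervals alongside. I consider loss of maturity in culture a substantial, though unproven, risk, so omit the claim that mature currents are spared.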